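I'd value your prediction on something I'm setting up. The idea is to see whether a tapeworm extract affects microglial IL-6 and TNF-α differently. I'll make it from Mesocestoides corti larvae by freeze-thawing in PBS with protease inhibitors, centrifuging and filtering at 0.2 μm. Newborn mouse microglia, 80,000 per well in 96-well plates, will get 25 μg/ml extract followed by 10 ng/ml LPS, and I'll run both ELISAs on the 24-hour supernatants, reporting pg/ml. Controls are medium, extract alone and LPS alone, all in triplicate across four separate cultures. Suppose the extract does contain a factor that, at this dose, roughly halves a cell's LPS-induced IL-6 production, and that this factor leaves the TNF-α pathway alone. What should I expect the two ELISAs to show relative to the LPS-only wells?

Each ELISA measures the cytokine that has accumulated in the medium over 24 hours. LPS acts through TLR4 to induce both, with TNF-α rising early and IL-6 building more slowly. Since your wells have the same cell number and volume, a change in output per cell should give a roughly proportional change in pg/ml, once the samples are diluted onto the standard curves.

The two cytokines leave the cell differently, though. IL-6 is secreted directly, whereas TNF-α has to be cut from the membrane by ADAM17. That makes me wonder about the protease inhibitors, which go into the extract wells but not the LPS-only wells. Could they lower TNF-α and make a selective effect look general? They would have to block that enzyme, or harm the cells, at their final concentration. If your stock is a fairly typical few mg/ml, reaching 25 μg/ml dilutes them roughly a hundredfold. The usual cocktails mainly target serine and cysteine proteases, while ADAM17 is a metalloprotease, and any EDTA would fall to roughly tens of micromolar, far below the millimolar levels normally used to block shedding. So I wouldn't expect that carryover to shift either reading appreciably.

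Would halving IL-6 itself feed back on TNF-α? Not by much, I think, since a large share of the TNF-α is released in the first several hours, before IL-6 has built up.

I'd expect extract plus LPS to give about 50% of the LPS-only IL-6 and about 100% of the LPS-only TNF-α. Medium should be low or undetectable for both, and this factor gives no reason for extract alone to be higher. Absolute values will vary between preparations, so average the triplicates and compare within each of your four cultures. You should see IL-6 roughly halved and TNF-α essentially unchanged.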